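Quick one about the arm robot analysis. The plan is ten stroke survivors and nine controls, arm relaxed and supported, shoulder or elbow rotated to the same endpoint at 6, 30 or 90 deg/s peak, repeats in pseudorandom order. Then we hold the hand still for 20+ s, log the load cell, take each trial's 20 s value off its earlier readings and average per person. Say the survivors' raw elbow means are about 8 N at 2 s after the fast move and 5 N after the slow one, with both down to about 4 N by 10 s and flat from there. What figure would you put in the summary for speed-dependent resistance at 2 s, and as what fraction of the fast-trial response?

The thing to look at is the 20 s reference, because it is measured after the movement and could itself carry a speed effect. If fast stretches left more force at 20 s than slow ones, subtracting each trial's own value would remove that lasting difference and understate the effect at 2 s.

For that to matter, the fast and slow traces would have to be still apart at 20 s. Yours have met at about 4 N by 10 s and are flat afterwards, which also fits with both movements finishing at the same endpoint. You are therefore taking the same amount off both conditions, and the gap between them is untouched.

The corrected responses at 2 s are 8 − 4 = 4 N after the fast move and 5 − 4 = 1 N after the slow one. The difference is 3 N, just as it is in the raw readings. As a fraction of the corrected fast response, that is 3/4, or 75%. Name the denominator, since the same 3 N is about 38% of the raw 8 N, which includes the steady holding force.

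For the summary I would write: "In stroke survivors, resistance 2 s after elbow rotation was about 3 N greater following 90 deg/s than 6 deg/s movements, amounting to about 75% of the fast-trial response above its 20 s baseline."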